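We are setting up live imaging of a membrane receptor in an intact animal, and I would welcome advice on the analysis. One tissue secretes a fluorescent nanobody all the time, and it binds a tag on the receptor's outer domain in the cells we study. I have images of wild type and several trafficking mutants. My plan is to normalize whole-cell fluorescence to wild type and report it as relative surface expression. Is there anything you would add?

Hold off on calling it surface expression until you know which pool you are seeing. Your label marks receptors that have visited the surface, including those now inside. Although endosomes quench and degrade fluorophores, constant replenishment can make them the main source of light. A mutant defective in endocytosis would then lose brightness even as receptor collected on its membrane.

Put your effort into wild type first. Add up the fluorescence in puncta and compare it with the diffuse total. Using a directly tagged receptor, photobleach each pool. Expect the membrane to refill by diffusion and isolated vesicles to recover poorly. Immobile surface clusters can mimic vesicles, so also look for colocalization with AP-2 and Rab7.

For each mutant, report puncta density alongside total intensity. If both are down, consider reduced uptake first, while checking that receptor production and nanobody secretion are intact. Support for this pattern comes from one receptor in one neuron type, so measure the effect of a known endocytic block yourself. If the internal pool is substantial, use a surface-selective readout for your surface claims.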